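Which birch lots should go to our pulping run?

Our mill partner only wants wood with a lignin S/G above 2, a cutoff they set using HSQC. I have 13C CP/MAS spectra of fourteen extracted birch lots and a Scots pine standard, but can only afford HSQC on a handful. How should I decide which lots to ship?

A quick pine subtraction could make you reject lots that actually qualify. It orders hardwoods fairly well, but squeezes the ratios together at about half their size, which is disastrous with an absolute cutoff. The likely culprit is pine's own shoulder at 153 ppm, right where you measure S.

Base the shipment on constrained fits, which track HSQC much better. Give one ordinary lot pseudo-Voigt peaks at 153 ppm for S and at 148.5 and 146.5 ppm for G, plus overlapping signals. Tune widths and shapes gently, keeping positions within about 0.1 ppm. Now hold all that constant and fit just the amplitudes across your lots. S/G is the 153 area divided by the two G areas combined. Average about seven complete runs, with starting shapes ranging from 90% to 10% Gaussian.

The approach rests on poplar, and reports from other labs are uneven. Spend your HSQC budget on one high lot, one low lot and those nearest 2. If the methods agree, ship the lots that clear the cutoff.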